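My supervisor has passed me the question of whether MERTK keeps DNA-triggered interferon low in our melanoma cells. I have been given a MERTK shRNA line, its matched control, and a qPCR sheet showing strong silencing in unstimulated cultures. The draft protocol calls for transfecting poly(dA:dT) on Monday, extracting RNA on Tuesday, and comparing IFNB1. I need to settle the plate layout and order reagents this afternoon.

The draft assumes that Monday's knockdown will still be there on Tuesday. Yet stimulation can restore a hairpin's target, sometimes all the way. If IFNB1 came out equal, I couldn't tell an irrelevant gene from a lost knockdown. The essential purchase is therefore enough MERTK primers and mix for every harvested sample.

I'll lay out both lines with and without DNA, repeat on separate days, and read MERTK and IFNB1 from the same extracts. I can't economize by checking MERTK only in controls, as they may show no change even while it returns in the silenced cells.

For analysis, ΔCq will be each gene's Cq less that of a stable reference. Residual MERTK is R = 2^−(ΔCq_knockdown − ΔCq_control), figured for mock wells and again for DNA wells. I'll test the line-by-stimulus interaction in a two-way ANOVA on ΔCq for each gene. Scaling the plots to the mock control will show whether the knockdown rose or the control fell.

Should R head toward 1, I'll record equal IFNB1 as unresolved. I'd then track MERTK transcript and protein at perhaps 4, 8 and 24 hours over a range of doses, looking for a window where MERTK stays down and IFNB1 is measurable but below its ceiling.

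I'd also need confirmation that doesn't use RNA interference, so I'll price knockout guides and a MERTK inhibitor. An expression construct covers the other direction, since extra suppressor ought to weaken induction. I'll add cGAMP too, because RIG-I can contribute to the poly(dA:dT) response and I can't credit STING without a specific test.

I shouldn't presume rebound. Little evidence exists, and it establishes neither protein recovery nor a feedback mechanism. If my blots show depletion from start to finish, a null would point me toward saturation, bypass, redundancy or MERTK having no such role.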